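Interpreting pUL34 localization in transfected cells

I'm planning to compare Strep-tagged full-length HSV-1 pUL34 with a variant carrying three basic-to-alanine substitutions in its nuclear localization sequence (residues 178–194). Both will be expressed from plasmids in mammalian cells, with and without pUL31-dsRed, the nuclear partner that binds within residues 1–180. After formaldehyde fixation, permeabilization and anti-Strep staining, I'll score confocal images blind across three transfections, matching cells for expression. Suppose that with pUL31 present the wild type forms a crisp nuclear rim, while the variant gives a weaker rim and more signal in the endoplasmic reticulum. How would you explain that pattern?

As a tail-anchored protein, pUL34 first inserts into the endoplasmic reticulum, then moves through the continuous outer nuclear membrane and past the pores to the inner membrane, where pUL31 retains it. Rim intensity therefore reflects both delivery and retention.

The main alternative to a delivery defect is that the substitutions weaken pUL31 binding. The two mapped regions overlap only at residues 178–180, however, and most of the localization sequence lies beyond the portion sufficient for binding. The changes would have to remove an important contact at that edge or destabilize the folded domain enough to release much of the protein. This is possible, particularly if a substitution falls within the overlap, but less likely than an effect on import from removing three basic residues of an import signal. Recruitment of pUL31-dsRed to the variant's rim would show that binding persists, and a Strep pull-down would reveal any large loss.

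Another concern is that excess pUL34 could saturate the available pUL31 and remain in the reticulum. That would require consistently more variant per partner molecule, which matching cells for expression, including the dsRed signal, makes unlikely. The samples without pUL31 provide the baseline for each construct, although a rim alone cannot distinguish inner from outer membrane by confocal microscopy.

The likeliest explanation is that the basic sequence promotes efficient delivery of pUL34 to the inner nuclear membrane, presumably through import receptors. The wild type arrives readily and is captured by pUL31, giving a crisp rim. The variant arrives more slowly, leaving more in the reticulum. Its weaker rim persists because the exposed domain, roughly 30 kDa, is small enough to diffuse through the peripheral pore channels and be retained, and the mutated signal may keep some activity. The sequence thus contributes to targeting without appearing essential for it.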